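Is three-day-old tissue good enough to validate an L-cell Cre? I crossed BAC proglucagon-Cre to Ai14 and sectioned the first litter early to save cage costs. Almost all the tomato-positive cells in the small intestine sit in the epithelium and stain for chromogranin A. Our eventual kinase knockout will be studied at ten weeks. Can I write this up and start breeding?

Repeat it at ten weeks, and look beneath the epithelium. This line has a second labelled population, made of hormone-negative mesenchymal cells in the villus interior. Expect essentially none at birth and patches by about weaning, so your sections probably predate it.

Stain the adults for GLP-1 plus both vimentin and α-smooth muscle actin. Chromogranin A will not tell you what those cells are, and neither will chasing them with neuronal or leukocyte antibodies. Treat the lamina propria as a main counting compartment across plenty of villi, starting in the proximal duodenum. Call a cell stromal when it lies in the core, is elongated, lacks GLP-1 and carries either mesenchymal marker. Some real L cells have vimentin too.

Then report what proportion of all tomato cells, from both compartments, contain GLP-1, and what proportion of villi have tomato in their cores.

This matters because deletion in those cells seems able to generate a phenotype, although support is limited to tumour suppressor loss. If you find them, check isolated stroma for your kinase's expression and recombination.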